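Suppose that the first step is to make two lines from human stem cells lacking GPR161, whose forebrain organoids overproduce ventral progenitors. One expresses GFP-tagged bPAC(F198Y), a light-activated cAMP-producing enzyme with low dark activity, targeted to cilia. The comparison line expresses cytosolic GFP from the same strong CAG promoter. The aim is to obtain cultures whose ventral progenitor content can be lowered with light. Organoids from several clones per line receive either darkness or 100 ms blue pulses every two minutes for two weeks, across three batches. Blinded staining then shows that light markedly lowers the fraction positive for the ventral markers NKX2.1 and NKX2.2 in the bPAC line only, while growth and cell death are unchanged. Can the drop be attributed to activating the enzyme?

Blue light can alter cultures by itself, through heating or by generating reactive products in the medium. Here, 100 ms every two minutes means illumination for less than a thousandth of the time, about seventeen minutes over the fortnight. More decisively, the GFP organoids receive the same pulses and show no drop, so light alone is a poor explanation.

The lines do differ in more than enzyme activity. Strong expression of a ciliary protein could disturb cilia, which Hedgehog signalling depends on, and even low dark activity could add some cAMP. Cytosolic GFP controls for neither. But both would also be present in the bPAC organoids kept dark, and our effect is measured against those. They might shift the starting level without explaining a fall upon illumination. For the mismatch to matter, light would have to damage cilia through the tagged protein itself. GFP is a weak photosensitiser with a buried chromophore, and such sparse pulses make that much less plausible than bPAC's normal response.

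Might the fraction fall because ventral cells die, or because we picked an unusual clone? Unchanged growth and cell death argue against selective killing, while several clones, three batches and blinded scoring make chance or observer bias unlikely. The direction also fits the biology. GPR161 normally supports cAMP production, and cAMP activates protein kinase A, which promotes GLI repressor formation and restrains ventral identity. Supplying cAMP should therefore counter its loss.

Finally, CAG-driven expression could put some enzyme outside cilia, and cAMP can diffuse. That would matter if we were claiming that the signal must arise within the cilium. Our aim is only to lower ventral progenitor content with light, and cAMP made elsewhere by bPAC would still result from activating it.

Yes, we can attribute the drop to activating the enzyme with good confidence. The comparisons support that reading, and we can go ahead with these cultures as planned.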